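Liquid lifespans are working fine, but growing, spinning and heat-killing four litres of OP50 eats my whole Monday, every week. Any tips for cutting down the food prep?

Make one large batch every month or so and store it as concentrated, single-use aliquots. Dead bacteria don't need to be prepared weekly, and this keeps the diet close to the one that already works.

1. Check how much you need. At 6 mg/mL wet weight, a full 96-well plate takes under 0.1 g to set up, while four litres of LB usually yields well over 10 g. If you discard much, scale down first. Keep the larval ration the same unless a pilot shows that they mature on less, because heat-killed food can leave so little margin that halving it causes dauer arrest.
2. Grow denser cultures. Terrific Broth in baffled flasks filled to a fifth commonly gives several times the yield of LB, so the same four litres could cover three or four weeks. Inoculate in the late afternoon and harvest the next morning.
3. Spin in the largest bottles you can borrow, at about 4,000 g for 15 minutes. Add successive loads on top of the same pellets, then pool them for washing so you resuspend less often.
4. Concentrate before killing. A few 50 mL tubes heat much faster than litres of broth. Keep your usual temperature and hold time, starting the clock when a dummy tube reaches temperature, and streak each batch to confirm that the denser suspension is dead.
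5. Adjust to a fixed concentration, such as 100 mg/mL, and freeze at minus 80°C in portions sized for one feeding. Thaw in the fridge, mix well and avoid refreezing. Without freezer space, refrigerating two weeks' supply still halves the work.

Growth medium and freezing can both change food quality, so compare development and one control lifespan against your current preparation before switching. If you rear larvae on this food, check that they reach adulthood on each new batch. Finish ongoing experiments on the old food, and reserve enough of one batch for each new experiment, which also removes a source of variation.

If you really need several litres' worth even after that, ask a fermentation facility for OP50 paste. One run can supply months of food, leaving you only the washing, killing and aliquoting.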